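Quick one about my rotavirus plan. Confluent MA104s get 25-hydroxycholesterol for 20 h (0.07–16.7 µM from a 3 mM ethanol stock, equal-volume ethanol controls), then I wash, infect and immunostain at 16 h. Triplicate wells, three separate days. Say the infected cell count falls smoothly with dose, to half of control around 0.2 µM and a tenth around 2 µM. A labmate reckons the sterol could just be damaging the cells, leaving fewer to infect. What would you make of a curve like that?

Your labmate's idea is reasonable in principle, because an infected cell count falls whether cells resist the virus or simply go missing, and oxysterols can be toxic. For cell loss to explain your curve, though, about half the monolayer would have to be gone at 0.2 µM and nine tenths at 2 µM. Toxicity from 25-hydroxycholesterol over a day or so generally takes roughly tens of micromolar, and confluent, barely dividing epithelial cells should be fairly tolerant. Confluence also means that slowed growth can't leave you with many fewer targets. Destruction on the scale required would be obvious when you counted the wells.

Subtler damage could leave cells attached but unable to make viral protein. That would still require a severe general injury at submicromolar doses, which is unlikely. At those concentrations the sterol does act on cholesterol regulation and transport, and rotavirus depends on cholesterol and endosomal trafficking to enter cells. Interfering with that would be a real antiviral effect acting through the host, and it could readily persist after your wash. The ethanol is no better as an explanation, since it is matched in the controls and comes to only about 0.07% at 2 µM and 0.56% at the top dose.

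I'd read the curve as real inhibition of rotavirus infection, with an EC50 near 0.2 µM and an EC90 near 2 µM. Some stress at 16.7 µM is possible, but it wouldn't affect either figure. A nuclear counterstain and a viability reading on uninfected wells, treated on the same 36-hour schedule, would document this for your labmate, and I'd expect both to be essentially flat across the range where infection drops tenfold.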